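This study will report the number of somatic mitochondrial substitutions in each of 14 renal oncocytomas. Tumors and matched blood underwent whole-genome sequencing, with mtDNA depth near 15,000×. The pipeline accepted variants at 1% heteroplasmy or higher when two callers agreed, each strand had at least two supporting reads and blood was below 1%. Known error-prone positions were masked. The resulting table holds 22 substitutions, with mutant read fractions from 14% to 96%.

We will count all 22 substitutions as called.

A 1% setting causes trouble when it lets in a crowd of calls between 1% and 5%. In that range, systematic errors, often recognizable by surplus T>G changes, can survive deep coverage, caller agreement, strand filters and comparison with a normal. Such a table would have to be cut at 5% unless its weaker calls shared the spectrum of its stronger ones. Here the lowest fraction is 14%. Cutoffs of 1% and 5% give the same table, and there are no low-level calls to investigate.

The analysis therefore proceeds in the ordinary way. We will tally substitutions for each patient, including patients with none, and give the median and range along with the mean, which is 22/14, or about 1.6 per tumor. A 95% confidence interval will come from bootstrapping patients. Each variant will be listed with its position, gene, predicted effect and read fraction. The methods section will state the calling criteria so that others can compare burdens on equal terms.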